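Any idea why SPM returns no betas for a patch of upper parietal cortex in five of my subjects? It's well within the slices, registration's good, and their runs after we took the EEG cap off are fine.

Most likely the EEG cap is dimming the signal there enough for SPM to mask it out. By default, SPM only estimates voxels that exceed 80% of the global mean in every volume, and writes NaN elsewhere. The leads often converge into a bundle near the top of the head, where they can disturb the RF field. Upper parietal cortex may also sit relatively low in intensity, so small differences in cap position could tip just five people under the threshold.

To confirm it, overlay each person's mask.nii on their mean cap-on EPI, then compare intensity and temporal SNR with the cap-off runs. What you see determines the fix.

- If the patch is dim but anatomy is still visible, lower the masking threshold in the first-level specification from 0.8 to about 0.2 (mthresh in the batch), add an explicit brain mask and re-estimate. An explicit mask alone won't help, because the threshold still applies. Use the same settings for everyone. Alternatively, multiply each person's smoothed, normalised cap-on volumes by G/M and re-estimate, where M is their mean of those volumes and G is the group average of M, guarding against near-zero denominators. This leaves any dimming shared by everyone, and neither fix improves temporal SNR.
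- If there is a nearly black void, susceptibility dropout from an electrode or other cap component is more likely, though this rarely reaches far into cortex. Lowering the threshold would only give you betas fitted to noise, so treat those voxels as missing.
- If the mean looks normal, plot the patch's time course. A few dark volumes can exclude a voxel from the entire model. Lowering the threshold and adding spike regressors for those volumes handles that, whereas the regressors alone won't restore the mask.

Rerun the group model afterwards and check its mask, because a voxel missing in one person is dropped for everyone. Regress the recovered estimates on each person's dimming (1 − M/G), since a relationship suggests that the artefact still affects them. If cap-on and cap-off runs share a first-level model, the hole affects both. Where the signal is unrecoverable, use the cap-off runs if they cover the same task, or run a regional analysis without those five and report it.

Before your next session, try routing the bundle differently and inspect a short EPI before starting the task.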